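A working rule preserves the sizes and timings of the cases used to establish it. Applied elsewhere, it predicts more resemblance than exists.

In expansion microscopy, a specimen is enlarged inside a gel, and distances are expected to grow as the gel does. A trypanosome's surface microtubules finish farther apart than this predicts, probably because expansion depends on composition. Software searching only near the prediction can overlook their spacing.

In cell culture, a fluorescent geminin reporter normally brightens as DNA copying begins. In breast epithelial cells recovering from growth-factor starvation, detectable copying comes about an hour later, possibly through replication stress. The usual reading therefore dates it too early.

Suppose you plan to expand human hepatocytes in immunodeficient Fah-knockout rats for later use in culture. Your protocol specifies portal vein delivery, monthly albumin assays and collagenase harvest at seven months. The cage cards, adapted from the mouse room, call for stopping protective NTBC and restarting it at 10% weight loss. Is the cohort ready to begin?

The cards transfer an indicator between species, and with it the first species' safety margin. Mouse tolerance serves as the gel factor did, while weight, like the reporter, is trusted to time an unseen event. Here the signal tends to come late, probably because rats deteriorate so much faster, and most of the harvest could be lost.

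Unlike the reporter, weight cannot be corrected with an offset, because it does not consistently follow rat liver injury. Schedule rescue in advance:

1. Maintain rats on 5 mg/L NTBC.
2. In small untransplanted groups, test repeated cycles of seven days at 0.2 mg/L and four at 5 mg/L, assessing survival, liver enzymes and fibrosis.
3. Give retrorsine two weeks before transplantation to block host hepatocyte proliferation, start the confirmed cycle a week later, and date every water change.
4. Rescue early for weight loss or clinical signs.
5. Never lengthen the low-dose phase. Expect nine-day phases to kill about half.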